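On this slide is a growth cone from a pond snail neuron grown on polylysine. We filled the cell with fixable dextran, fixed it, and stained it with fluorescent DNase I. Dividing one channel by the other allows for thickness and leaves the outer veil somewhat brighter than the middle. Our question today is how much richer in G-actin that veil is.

The ratio alone cannot tell us, since pointed ends and mitochondria take up this stain too. So we wash monomer out of living sister cells, using 1% Triton in cytoskeleton-stabilizing buffer for 3–5 minutes, and only then fix and stain. Each region's mean DNase I brightness, extracted over fixed-first, is its residual fraction. Dextran stays out of that calculation. You might bet on the filament-packed veil, but expect more residual in the organelle-packed middle, making our enrichment a probable underestimate. That expectation rests on little evidence, so compare both fractions yourselves.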